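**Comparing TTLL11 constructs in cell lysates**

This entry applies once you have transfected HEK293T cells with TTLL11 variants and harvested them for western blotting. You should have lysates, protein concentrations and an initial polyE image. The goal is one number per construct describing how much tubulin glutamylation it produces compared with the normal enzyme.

The signal arises when TTLL11 adds glutamate chains to proteins and polyE binds those chains. Three substrates run close together: α-tubulin, an unidentified protein beneath it, and then β-tubulin. Weakening microtubule binding reduces tubulin modification but spares the middle band.

1. Run wild type, empty vector, inactive E441G and binding-defective I594W. The last should expose the middle band, which needs checking because the evidence is qualitative.
2. Use a tubulin-separating gel and a load in the linear range, because merged or saturated bands cannot be measured individually.
3. **Stain for both α and β on the same membrane.** This matters most, since counting downward from α can select the wrong protein and make defective variants look active.
4. Record the middle band separately. It depends on TTLL11, so negative controls cannot subtract it away.
5. Calculate R = β polyE/total tubulin. Here α is mostly tyrosinated and is a poor substrate.
6. Report (R_variant − R_empty)/(R_wild-type − R_empty) at similar expression, so that enzyme abundance does not distort the comparison.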